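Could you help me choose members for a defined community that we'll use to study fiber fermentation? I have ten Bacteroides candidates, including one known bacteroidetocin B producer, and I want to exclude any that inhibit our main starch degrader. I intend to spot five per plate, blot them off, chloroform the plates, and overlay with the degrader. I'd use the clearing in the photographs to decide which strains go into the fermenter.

Give the known producer its own plate from the start. Strains making bacteroidetocin B often leave irregular patches after blotting, sometimes a long way from their spot. On a shared plate, you could end up discarding a harmless neighbor and putting the real antagonist into your fermenter.

The other nine can share plates for the first pass. Outline their footprints on the dish before blotting, then examine all of each lawn. If you see streaks or stray patches, postpone the decision on every possible source on that plate, even if the clearing sits directly over one outline.

Retest those candidates individually on duplicate plates. Alongside them, take a plate with no producer through the same blotting, chloroform, and overlay steps. If it develops gaps, sort out the handling and repeat. If nothing clears, record the first patch as unconfirmed and exclude nobody because of it.

With an intact control lawn, drop any candidate that gives compact zones or recurring stray clearing, and assemble the community from those that leave the degrader's lawn whole.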